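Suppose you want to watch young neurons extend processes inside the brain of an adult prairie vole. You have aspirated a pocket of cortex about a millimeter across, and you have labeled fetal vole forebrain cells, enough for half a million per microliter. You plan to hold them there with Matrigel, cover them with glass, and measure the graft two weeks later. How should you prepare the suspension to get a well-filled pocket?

Start with one part cold Matrigel to four parts medium, and give it 10-30 minutes to set. That is roughly 2 mg/mL, below textbook advice for firm gels, yet it holds densely packed cells in small mouse cavities. Adding more for safety tends to give inconsistent grafts with gaps against the host. Diluting to 1:5 gives smaller grafts, possibly with more vessels. The evidence is limited, labs disagree, and voles may differ, so try 1:3, 1:4 and 1:5, then compare size, consistency, gaps and vessels at two weeks.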